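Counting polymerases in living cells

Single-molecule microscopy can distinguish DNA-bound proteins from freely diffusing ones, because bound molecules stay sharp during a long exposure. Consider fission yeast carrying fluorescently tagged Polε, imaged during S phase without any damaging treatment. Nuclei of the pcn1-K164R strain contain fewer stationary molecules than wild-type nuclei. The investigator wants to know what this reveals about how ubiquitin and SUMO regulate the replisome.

Interpretation requires strains that lack a modifying enzyme but retain normal PCNA. Image rad18Δ, pli1Δ and rad18Δ K164R under identical settings and at the same cell-cycle stage. A change belongs to ubiquitylation only when it appears in both rad18Δ and K164R and is no greater when they are combined.

Bound Polε fails this test. It is not detectably reduced by removing either Rad18, the ubiquitin ligase, or Pli1, the SUMO ligase. Nor does rad18Δ reproduce the allele's slow bulk replication. The substitution probably weakens the clamp itself, so report both defects as allele effects. Single deletions cannot, however, exclude redundant or other modifications.

To study ubiquitylation, use rad18Δ and look for its subtler defects. These are less chromatin-bound PCNA in late S phase, more gaps sensitive to S1 nuclease, and delayed late regions at equal overall replication. Ubiquitin may retain PCNA to help Polδ finish Okazaki fragments, although reduced Polδ binding is evident by imaging only under hydroxyurea. Because laboratories disagree, verify the ligase controls on your own microscope.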